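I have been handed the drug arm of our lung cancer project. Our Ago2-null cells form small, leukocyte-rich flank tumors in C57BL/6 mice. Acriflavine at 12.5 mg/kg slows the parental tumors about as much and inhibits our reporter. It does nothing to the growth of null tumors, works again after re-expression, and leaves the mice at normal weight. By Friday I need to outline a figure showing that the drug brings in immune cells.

Ordinarily I would call this a phenocopy and predict more leukocytes, but none of those controls measures immunity. Our deletion stays inside the cancer cells, while injected acriflavine reaches the marrow too, and it also inhibits topoisomerases. I should actually expect about half as many intratumoral leukocytes, even where deletion triples them. The drug may also keep working without T and B cells.

I therefore need drug versus vehicle and null versus parental, each in normal and Rag2-deficient mice. For every pair I will calculate R, the mean intervention volume divided by the mean control volume, and test the intervention-by-host interaction on log volumes. If R climbs toward 1 in deficient mice, the benefit needs adaptive immunity.

I will count CD45+ cells and subsets per milligram around day five, before sizes diverge much, and again later. A drop sends me to blood, spleen and treated null tumors.

The reversal rests on thin evidence and labs disagree, so my own counts must decide. Unless both immune dependence and infiltration direction match, our mechanism figure stays genetic.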